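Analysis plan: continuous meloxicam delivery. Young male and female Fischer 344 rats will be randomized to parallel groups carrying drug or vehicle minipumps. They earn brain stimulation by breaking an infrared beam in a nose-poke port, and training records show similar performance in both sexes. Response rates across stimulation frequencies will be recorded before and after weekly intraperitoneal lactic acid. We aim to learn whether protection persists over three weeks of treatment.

Acid strength will be fixed for each sex before randomization. In this strain, females are expected to need about one third as much as males (1.8% versus 5.4%, at 1 ml/kg) for similar depression of maximal rate, Rmax. Females will never receive 5.4%, which can virtually eliminate responding and impair it for at least two weeks. Such carryover would corrupt every later time point. Uniform use of 1.8% could instead exaggerate protection in males.

Because support is limited, particularly on recovery, and inconsistent across laboratories, an ascending pilot in our nose-poke chambers will determine the final concentrations. We will select those yielding comparable, incomplete suppression followed by full recovery.

The primary outcome is pre-acid Rmax minus post-acid Rmax, taken from sigmoid fits. The secondary outcome is the increase in log half-maximal frequency. A weekly challenge will be postponed, and the delay reported, whenever a rat has not regained its original baseline.

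Treatment and week will be modeled separately by sex, since sex and concentration are confounded. Each estimate will state its acid strength.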